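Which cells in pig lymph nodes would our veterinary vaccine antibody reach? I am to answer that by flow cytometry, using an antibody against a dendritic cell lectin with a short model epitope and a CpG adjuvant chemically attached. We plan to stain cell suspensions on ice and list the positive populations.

Normally I would gate against a bare isotype, but that misses binding through cargo. In mice, OVA257–264 and phosphorothioate CpG each make anti-DEC205 conjugates bind dendritic cells independently of the receptor. That may not extend to our pig reagent, so each cargo needs checking. I will use identically loaded isotypes at a subsaturating dose, competing separately with unlabelled antibody, free peptide and non-stimulatory oligonucleotide. If the peptide binds, my first move is a longer peptide or genetic fusion, with CpG rechecked afterwards. Only antibody-blockable staining above the loaded isotype will count as confirmed targeting.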